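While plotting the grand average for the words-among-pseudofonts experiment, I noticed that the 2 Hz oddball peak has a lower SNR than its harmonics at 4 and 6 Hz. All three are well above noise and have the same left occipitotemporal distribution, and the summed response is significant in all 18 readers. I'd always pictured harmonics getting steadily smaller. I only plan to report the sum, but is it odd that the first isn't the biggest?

No, that's common in oddball designs, and with matching topographies and a significant sum in all 18 readers, nothing here looks wrong. There are two ordinary reasons for it:

1. SNR depends on the background. EEG noise is stronger at low frequencies, so the same response amplitude gives a lower SNR at 2 Hz than at 4 or 6 Hz.
2. Harmonic amplitudes reflect the shape of the response. A fairly brief waveform with positive and negative deflections, repeating every 500 ms, can easily have more energy at 4 or 6 Hz than at its repetition rate. Harmonics eventually fade, but they needn't do so steadily.

If you're curious which applies, plot the baseline-subtracted amplitudes in microvolts. If 2 Hz becomes the largest, the noise floor explains the ordering. If it stays smaller, waveform shape contributes too.

Go ahead and report the sum, adding baseline-subtracted amplitudes rather than SNRs. Keep 2 Hz in, leave out the base frequency and its multiples, and use the same harmonics for every reader.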